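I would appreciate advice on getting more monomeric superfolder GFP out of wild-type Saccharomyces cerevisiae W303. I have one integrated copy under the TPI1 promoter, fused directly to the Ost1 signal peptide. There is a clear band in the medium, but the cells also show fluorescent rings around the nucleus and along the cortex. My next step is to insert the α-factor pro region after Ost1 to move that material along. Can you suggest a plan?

Keep your direct fusion. The rings are endoplasmic reticulum (ER), and a visible pool there does not show that exit limits yield. The pro region mainly helps this GFP enter the ER behind a posttranslational signal, which cotranslational Ost1 makes unnecessary. Inserting it should speed export and may fade the rings, but expect less GFP in the medium and more lost to the vacuole through Vps10.

Look for that loss instead. Stain with FM 4-64 and see whether GFP lies within the vacuolar membrane. If it does, and you can modify the strain, remove Vps10 domain 1, which may roughly double secretion. Make sure carboxypeptidase Y remains intracellular. Blot medium and cells from both strains and check product size. An F-fold gain means about 1 − 1/F was being lost, provided synthesis is unchanged.

Reports from different labs conflict, so test the hybrid alongside, particularly if you raise expression greatly. It is a good option for this GFP in Pichia pastoris. With any new protein, judge Ost1, the hybrid and the complete α-factor leader on both output and cleavage.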